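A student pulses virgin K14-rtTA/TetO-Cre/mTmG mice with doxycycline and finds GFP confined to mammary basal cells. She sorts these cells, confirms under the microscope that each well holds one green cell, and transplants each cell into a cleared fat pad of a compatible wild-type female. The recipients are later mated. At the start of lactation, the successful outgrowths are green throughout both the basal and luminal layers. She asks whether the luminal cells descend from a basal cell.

Question 1. When does luminal GFP give a misleading picture of ancestry with these transgenes?

It can mislead when an intact gland goes through pregnancy while its luminal cells carry an unrecombined reporter. The driver can then leak without doxycycline and create small green luminal clones. Such clones suggest basal origin only if they exceed the level in never-induced mice at the same stage.

Question 2. Could that process explain her green luminal layer?

It could not. Each graft began as one cell whose reporter had already recombined, so all its descendants were bound to be green. Further Cre activity would change nothing, and the host's cells have no reporter to activate. Never-induced pregnant controls are therefore unnecessary for this question.

Question 3. How should she interpret the outgrowths?

She should read GFP as an inherited mark in the usual way. After routine checks of sort purity and layer markers, she can conclude that a transplanted basal cell produced both lineages. That conclusion concerns transplantation and does not show what basal cells do in an undisturbed gland.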